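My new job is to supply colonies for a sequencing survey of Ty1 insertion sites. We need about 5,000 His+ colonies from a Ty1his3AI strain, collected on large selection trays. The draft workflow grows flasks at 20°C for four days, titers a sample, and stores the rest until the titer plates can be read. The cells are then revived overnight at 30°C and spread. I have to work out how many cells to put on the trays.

The most useful change I can make is to spread cells directly from mid-exponential flasks. I will start each at 5,000 cells/mL, harvest near 10⁷ after about eleven doublings, and get my numbers through volume. Going on into early stationary phase can lower the apparent rate some sixfold. Revival then reduces the His+ fraction with each doubling, so the old titer would leave my trays short.

If scheduling forces a revival, I will spread the cell number that the titer suggests, plus three and ten times that amount. Those are only practical brackets, and I need to calibrate our strain.

For that, I will measure frequency before (f0) and after (f1) regrowth and calculate retention per doubling as w = (f1/f0)^(1/g). Here g is log2 of the fold increase in colony-forming units. The dilution factor would understate it, since many stationary cells never restart and the survivors divide more. A similar revival should give a frequency near f0 × w^g, so I would need about 5,000 / (f0 × w^g) viable cells.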